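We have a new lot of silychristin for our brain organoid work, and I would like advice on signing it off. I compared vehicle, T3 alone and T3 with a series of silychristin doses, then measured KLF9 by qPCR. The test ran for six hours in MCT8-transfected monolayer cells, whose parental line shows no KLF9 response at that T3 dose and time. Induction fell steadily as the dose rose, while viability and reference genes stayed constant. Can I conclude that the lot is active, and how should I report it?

Yes, the falling KLF9 signal supports that conclusion. Expression becomes an unreliable guide when brain organoids receive silychristin and T3 for weeks. There, other transporters may keep supplying hormone, and responsive genes can end up above the T3-only level. Your measurement came from a brief assay in cells whose response depends on the introduced MCT8. Blocking that route should reduce induction, so the ordinary analysis applies.

1. Normalise KLF9 to your reference genes and convert the values to linear expression relative to vehicle.

2. At each dose, calculate percentage inhibition as 100 × (T3 alone − T3 with drug) / (T3 alone − vehicle), using those expression values.

3. Fit a concentration–response curve across independent repeats. If the doses define both plateaus, report the half-maximal concentration with its confidence interval.

4. Record the cell line, T3 concentration, exposure time and viability, and compare the potency with your previous lot if you have that value.

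Stable viability and reference genes argue against general toxicity. If the curve reproduces, release the lot for use.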